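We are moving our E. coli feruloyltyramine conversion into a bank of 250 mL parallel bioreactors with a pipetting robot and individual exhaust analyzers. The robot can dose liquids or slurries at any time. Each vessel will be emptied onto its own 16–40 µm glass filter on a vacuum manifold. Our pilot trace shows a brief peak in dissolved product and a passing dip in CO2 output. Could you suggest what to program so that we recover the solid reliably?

Program the substrate feed without any seed slurry, and schedule filtration straight after harvest. Let each vessel supersaturate and nucleate unaided. Set the alarms to tolerate a respiration drop of about half for up to five hours.

Dosing pure or crude product at feed start would smooth the peak, but it risks blocked filters and neither prevents the dip nor raises the titer. Support for this warning is limited, so if unseeded vessels filter poorly, test seeds alongside an unseeded control. Choose by filtration time and recovery, since a smoother concentration trace guarantees neither.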